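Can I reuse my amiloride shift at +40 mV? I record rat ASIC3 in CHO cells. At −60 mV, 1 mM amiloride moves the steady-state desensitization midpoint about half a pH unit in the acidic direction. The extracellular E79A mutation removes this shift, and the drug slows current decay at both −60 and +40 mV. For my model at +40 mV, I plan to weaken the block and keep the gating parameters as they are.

Expect that shift to shrink to roughly 0.1 units. Positive voltage weakens pore block and nearly removes the midpoint shift, even though slowed decay persists. Amiloride in the pore may itself obstruct desensitization. E79A cannot establish an outside binding site, because it alters drug-free desensitization and may simply disrupt gating.

Test each effect's voltage dependence separately. At both potentials, measure block, decay, and desensitization curves with and without amiloride during conditioning. Subtract the drug midpoint from its concurrent control, and give your model the shift belonging to each voltage.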